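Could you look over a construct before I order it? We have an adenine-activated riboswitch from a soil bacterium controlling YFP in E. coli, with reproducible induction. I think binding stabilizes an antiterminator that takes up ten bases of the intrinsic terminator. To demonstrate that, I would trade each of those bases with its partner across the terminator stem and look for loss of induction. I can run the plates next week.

All ten trades fall inside the terminator, which must keep working for your test to mean anything. Pairing alone won't ensure that. Limits vary, but four trades near the loop can be enough to cause leakage, and a bright mutant would seem to contradict you.

Order stepwise mutants instead, adding one trade at a time from each end of the overlap. Give each, and wild type, a twin lacking the aptamer and upstream antiterminator strand. Trust only mutants whose twins terminate like the wild-type twin. Among those, look for the smallest that stay off with and without adenine.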